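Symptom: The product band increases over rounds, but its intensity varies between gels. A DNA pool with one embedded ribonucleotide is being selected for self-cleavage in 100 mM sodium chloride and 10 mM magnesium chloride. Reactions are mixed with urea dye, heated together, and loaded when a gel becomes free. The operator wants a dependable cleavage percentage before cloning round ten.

Possible cause: Uncut guanine-rich strands are refolding during the wait. With reaction salt present, a substantial share can fold within minutes, remain compact in 7 M urea, and travel with the product. Averaging gels or standardizing the delay would keep this false signal.

Remedy: Have the gel ready first. Quench with 20 mM EDTA, ethanol-precipitate, and wash the pellet in 70% ethanol. Resuspend in 7 M urea containing EDTA and no extra salt. Heat at 90 °C for five minutes, then load without any pause. EDTA alone leaves sodium to support folding, and a warm gel may not melt the structures.

Confirmation: Recover the suspect band, heat it free of salt, and rerun it immediately against size standards. Material that moves back to the precursor position is intact. A fast band from a ribonucleotide-free version, handled the old way, also points to something other than RNA cleavage. Run these checks before discarding anything, since it is not known how often this fault occurs.

Recovery: If intact strands dominate, return to an early pool and apply the remedy every round.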